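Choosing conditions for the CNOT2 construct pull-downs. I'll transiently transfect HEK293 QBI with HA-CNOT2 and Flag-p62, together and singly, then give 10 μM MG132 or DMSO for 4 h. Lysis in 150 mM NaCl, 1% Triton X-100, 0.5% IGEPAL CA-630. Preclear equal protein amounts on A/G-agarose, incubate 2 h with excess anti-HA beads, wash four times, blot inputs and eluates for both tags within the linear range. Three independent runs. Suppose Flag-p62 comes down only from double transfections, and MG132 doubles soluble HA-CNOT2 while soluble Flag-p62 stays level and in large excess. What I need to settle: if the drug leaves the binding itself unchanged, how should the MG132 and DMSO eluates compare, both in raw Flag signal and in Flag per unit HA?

The MG132 eluate should give about twice the raw Flag signal of the DMSO eluate, with Flag per unit HA unchanged.

Excess beads will capture about twice as much HA-CNOT2 when its soluble level doubles. Since p62 stays level and in large excess, its free concentration barely changes. Unchanged binding then means that the same fraction of CNOT2 carries p62, so both signals double together.

Overexpression could favour an association that is rare at native levels, but to distort this comparison it would have to act differently in the two arms. Both have the same constructs and the same p62 excess, and the extra CNOT2 is accounted for by dividing by HA. Whether the endogenous proteins associate is a separate question that doesn't alter this prediction.

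For each of the three runs, calculate eluate Flag/HA and express MG132 relative to DMSO. A value near 1, alongside roughly doubled raw Flag, is what more bait with unchanged binding should give.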